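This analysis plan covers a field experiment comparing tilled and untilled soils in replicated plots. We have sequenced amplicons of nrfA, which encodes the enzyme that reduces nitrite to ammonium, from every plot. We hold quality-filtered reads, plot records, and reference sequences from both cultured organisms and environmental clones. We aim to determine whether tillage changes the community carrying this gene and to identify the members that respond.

The usual approach trains a naive Bayesian classifier on the references' organismal lineages, which can leave many nrfA OTUs named only as Bacteria. The gene has at least eighteen clades. One clade can span several phyla, and one taxon can occur in several clades, so bootstrap votes for similar sequences scatter among unrelated names. We will therefore build the clades into the taxonomy.

1. We will assign references to published clades, placing unlabeled sequences on a protein tree with known members. Each gene copy will be labeled separately, never from its organism's name, and uncertain placements will be marked unassigned.
2. Environmental clones within a clade will be kept, with missing ranks padded, because they may be our OTUs' closest relatives.
3. Every rank will receive a prefix, as in `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. This is the essential change, since votes can then accumulate for a clade even when the phylum is uncertain.
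4. Reads will be clustered with OptiClust, starting at 97% similarity. Abundance-based greedy clustering can absorb distinct sequences into large OTUs, coarsening names and obscuring treatment differences, and a tighter threshold may not repair this.
5. OTU representatives will be classified with mothur's classify.seqs. We will begin with a permissive cutoff of 50, which measures bootstrap support rather than sequence identity, and report each clade with its deepest supported taxon.
6. Evidence for the gain is limited, and more names need not mean correct names. We will compare the fractions assigned at each rank using identical references with and without prefixes, use held-out references to measure errors and set the cutoff, and confirm important OTUs on the tree.
7. We will test tillage by PERMANOVA across about ten rarefactions to check stability. The full table will be used, since differences may lie among the less abundant OTUs.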